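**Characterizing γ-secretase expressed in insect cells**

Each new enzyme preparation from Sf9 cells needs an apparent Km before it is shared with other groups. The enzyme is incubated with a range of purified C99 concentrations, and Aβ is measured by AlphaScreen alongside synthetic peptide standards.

1. Purify C99 on the day and use it at once. Freezing can leave saturation activity intact while making low-substrate signals scatter, lag or jump, probably through aggregation.
2. Assume no safe storage period. Limited observations suggest worse trouble after a week at −80°C, but younger aliquots also need testing.
3. Serially dilute actual low-substrate reactions, matching C99 in the calibrators, because synthetic peptide alone hides the artifact.
4. Fit only if concentration times dilution factor is constant within error. Otherwise, start over with fresh C99, since replication cannot cure bias.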